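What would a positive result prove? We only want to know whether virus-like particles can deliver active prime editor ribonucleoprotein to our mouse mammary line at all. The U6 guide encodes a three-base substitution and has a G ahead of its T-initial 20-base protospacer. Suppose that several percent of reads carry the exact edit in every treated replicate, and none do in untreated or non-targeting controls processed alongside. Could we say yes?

Best answer: Sequencing error or contamination would be most people's objection, but either should also appear in your controls.

Your guide does carry a transcription aid into a setting with no resupply, where small functional costs can loom large. That extra G probably weakens guide loading, and at some targets it lowers editing by particles three- to fivefold. People seeking high efficiency should therefore use 20 nucleotides, keeping the native first base or exchanging it for G.

To mislead you, though, the loss would have to hide a positive or distort a number that your conclusion relies on. You are supposing a clear positive to a yes-or-no question. The G may well have lowered the percentage, but it cannot create the programmed edit without active editor in the cells. You could say yes, with no redesign or repeat.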